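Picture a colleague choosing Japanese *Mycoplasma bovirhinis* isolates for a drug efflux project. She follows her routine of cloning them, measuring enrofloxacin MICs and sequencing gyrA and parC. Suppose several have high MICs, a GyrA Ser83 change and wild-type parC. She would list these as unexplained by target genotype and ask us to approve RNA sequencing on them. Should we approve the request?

Her shortlist is premature. In Japanese isolates, about half of double mutants carry their Ser80 change solely in parC′, a divergent homolog that her parC read does not cover. They show exactly this profile of high MICs with apparently just a GyrA change.

Ask her to amplify parC′ from the existing DNA with specific primers and sequence it. She should reclassify isolates with both GyrA Ser83 and ParC′ Ser80 changes as double mutants, whose high MICs are expected. Hold the order until then, and approve it for the isolates that remain unexplained.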